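A fly neurobiologist might assume that more silencing toxin simply makes smell neurons quieter. In fact, strong expression also damages their axons, and the altered anatomy can be misread as a response to silence. The advice is to use the mildest induction that blocks transmission, and inspect for injury.

More generally, a tool is selective only within the exposure that its recipient can withstand.

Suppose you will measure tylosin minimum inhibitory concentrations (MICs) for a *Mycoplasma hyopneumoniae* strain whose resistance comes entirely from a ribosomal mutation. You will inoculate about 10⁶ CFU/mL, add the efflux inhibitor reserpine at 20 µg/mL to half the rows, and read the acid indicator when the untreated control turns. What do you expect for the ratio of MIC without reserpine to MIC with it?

Here too, a blocker is applied for days to cells that must otherwise stay well.

| Role | Fly | Mycoplasma |
|---|---|---|
| Tool | Toxin | Reserpine |
| Intended target | Transmission | Drug pumps |
| Unintended casualty | Axon integrity | Growth and acid output |
| False conclusion | Silence reshapes nerves | Efflux causes resistance |

The ratio ought to be one, but slowed growth could push it higher, by an amount that cannot be predicted. Fly workers can shorten induction, whereas an MIC needs its full incubation, so you must adjust the dose.

The fact to learn is that 20 µg/mL reserpine, though used with *M. hominis*, inhibits *M. hyopneumoniae*. Begin at 5 µg/mL. In the limited strains examined, this leaves growth unchanged while still revealing large shifts in some resistant ones. Confirm that antibiotic-free wells with reserpine turn as early as those with solvent alone, and lower the concentration if they are late.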